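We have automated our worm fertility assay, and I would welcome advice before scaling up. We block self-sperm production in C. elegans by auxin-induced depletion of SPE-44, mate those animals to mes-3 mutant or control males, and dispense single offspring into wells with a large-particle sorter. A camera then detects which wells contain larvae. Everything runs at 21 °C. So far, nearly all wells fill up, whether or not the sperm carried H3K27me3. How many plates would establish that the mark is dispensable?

More plates will not settle this, because your mothers may not reveal the defect. It reportedly takes maternal mes-3 heterozygosity together with homozygous fem-2(ts), and SPE-44 depletion is an unvalidated replacement. Nor should you credit the offspring's functional allele yet, since most heterozygotes still become sterile in the sensitized cross.

Give the platform a positive control first. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, transfer L4s to 24 °C, and use their fluorescent daughters after checking for absence of selfing. Cross them to homozygous males or heterozygous brothers from the 15 °C stock. Hold the mating plates and wells at 15 °C. Sort hermaphrodite offspring by GFP and compare fathers within each class in at least three independent runs, with your current protocol alongside. Check by eye that wells without larvae contain a sterile adult hermaphrodite.

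When unmarked sperm gives mostly barren wells and controls give few, test the degron in mes-3/+ mothers, and test 21 °C rearing separately. Keep maternal temperature history identical. Direct comparisons are lacking, so these checks must decide what you can substitute. Attach the maternal genotype and temperatures to whatever you claim.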